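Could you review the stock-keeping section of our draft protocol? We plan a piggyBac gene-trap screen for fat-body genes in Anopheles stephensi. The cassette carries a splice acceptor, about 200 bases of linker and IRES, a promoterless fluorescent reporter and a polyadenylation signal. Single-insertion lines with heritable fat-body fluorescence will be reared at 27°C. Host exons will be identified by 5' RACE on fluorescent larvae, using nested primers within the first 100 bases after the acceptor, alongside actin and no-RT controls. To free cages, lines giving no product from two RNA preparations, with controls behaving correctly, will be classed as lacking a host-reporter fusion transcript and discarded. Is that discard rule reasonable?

To get from a blank RACE to an absent fusion transcript, we need the RNA to be intact, the chemistry to work, the transcript to be abundant enough, and our primer sites to be in it. Two preparations with good actin products largely settle the first two. Abundance should usually be adequate, since we are sampling larvae with visible fluorescence in a large tissue. Neither control, however, tells us whether the first 100 bases after the acceptor survive in the mature message.

Suppose a host donor skips our acceptor and splices to a cryptic one farther into the linker or IRES. That takes only a usable branch point and a pyrimidine-rich stretch followed by AG, and IRES elements often contain such stretches. A junction at, say, base 150 would remove every primer site while leaving the reporter intact. The reporter could then be translated as an in-frame fusion, or from its own start codon if the host exon is untranslated. We would have a true trap with heritable fat-body fluorescence, perfect controls and no RACE product, however many preparations we made.

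Our screen could even enrich for this outcome. If the IRES works poorly in mosquitoes, as common mammalian viral ones often do in insects, messages that splice it out may give the brightest larvae. We don't know that this cassette has a cryptic acceptor, but every line carries the same sequence, so any losses could be systematic. Some negatives may instead reflect transcription starting within the cassette under a nearby enhancer, but these primers cannot separate the two cases, and discarding a line is irreversible.

The rule therefore risks throwing away the very traps we want. We should move the RACE primers, including any gene-specific RT primer, into the reporter coding sequence, which a message producing fluorescence must contain, and keep negative lines until sequencing those products shows what lies upstream.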